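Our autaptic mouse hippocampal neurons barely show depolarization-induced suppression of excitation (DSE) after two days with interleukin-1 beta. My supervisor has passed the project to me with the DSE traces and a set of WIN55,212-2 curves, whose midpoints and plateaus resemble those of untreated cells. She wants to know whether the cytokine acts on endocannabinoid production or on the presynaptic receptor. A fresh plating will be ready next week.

It is tempting to answer "production," but both possibilities are still open. WIN activates CB1 so effectively that a small working fraction of receptors is probably enough. Its whole curve can therefore look healthy despite an impairment that all but removes DSE. The deciding recordings are those with 2-AG and THC.

First, I will split the plating into cytokine and control sisters and supply 2-AG from the bath, taking synthesis out of the question. I will start at roughly 0.1–10 µM, expect half-maximal inhibition near 0.4 µM in controls, and adjust until each group reaches a plateau.

Next comes THC at roughly 0.01–1 µM. Being a partial agonist, it depends on most of the receptor pool and should expose a loss early. I must stimulate at 0.1 Hz because its inhibition fades at higher rates. WIN gets the same rate for comparison.

For every cell, percent inhibition is 100 × (1 − drug amplitude/baseline amplitude). I will fit logistic curves for EC50 and maximum, falling back on two-way ANOVA across shared concentrations if the responses are too small.

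A poor 2-AG response could also reflect quicker breakdown. If I see one, I will add 1 µM JZL184, confirm that it prolongs DSE, and repeat a submaximal concentration. A deficit that survives makes that explanation unlikely.

Last, I will check specificity at adenosine A1 receptors, using 10 nM cyclopentyladenosine and 30 nM capadenoson so that this control also includes a partial agonist.

Blunted 2-AG and THC responses would mean impaired CB1 signaling, whether through fewer receptors or altered coupling. Preserved responses to all three would point to supply. Neither answer would extend to inhibitory synapses without separate tests.

I will tell my supervisor that support for this pattern is slim and not every lab finds it, so we need to verify it on our own coverslips.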